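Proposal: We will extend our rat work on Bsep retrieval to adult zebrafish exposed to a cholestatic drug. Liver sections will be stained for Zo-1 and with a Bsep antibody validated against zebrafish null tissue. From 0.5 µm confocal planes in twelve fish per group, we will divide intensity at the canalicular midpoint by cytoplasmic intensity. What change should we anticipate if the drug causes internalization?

Review: Antibody specificity is the natural doubt in a new species, but the validation against null tissue settles it. More consequential is the assumption that the middle of a tube represents its lining. If the lining projects irregularly into the bore, a shallow optical section will include it at some places and miss it at others. Brightness then reflects the path of the section along with the abundance of the protein.

In rat canaliculi, midpoint ratios reveal retrieval less clearly than ratios taken at the junctions, probably because the midpoint samples either microvilli or lumen. Fish canaliculi also contain both. I would therefore anticipate a decrease, but suspect that it could be obscured enough for the fish to be judged unresponsive. Their biliary anatomy differs from the rat's, so neither the problem nor the solution can be assumed to transfer.

I recommend piloting a score that excludes the midpoint and compares Bsep at the junctions with the cytoplasm beside them. First establish that perpendicular profiles resolve two Zo-1 peaks, because the method can't be used otherwise. Set spacing limits from the fish's own canalicular widths, and use long trial profiles to find where Bsep levels off. Start with the rat zones, summed over both sides: 0.5 µm on each peak, divided by the next 0.5 µm outward plus a deeper 1 µm. Adopt the score if the averaged Zo-1 peaks are symmetric, control groups agree, and known retrieval brings it down.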